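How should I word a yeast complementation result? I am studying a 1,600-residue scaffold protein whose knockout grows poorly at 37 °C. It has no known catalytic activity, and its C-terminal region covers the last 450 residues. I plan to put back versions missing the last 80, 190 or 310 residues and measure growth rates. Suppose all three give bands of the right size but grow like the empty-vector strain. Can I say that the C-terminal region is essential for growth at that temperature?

Data like these arise either because the missing sequence is needed or because the cuts create proteins that share some other defect. A band of the right size cannot distinguish the two. In one large viral protein in cultured cells, function partly returns with a longer deletion, for unknown reasons. That is only a risk for your yeast scaffold, but checking is cheap.

Delete all 450 residues. Grow two independent clones beside wild type, empty vector and one inactive shorter truncation, and blot them all. Express each growth rate as a percentage of wild type.

If the remainder reproducibly beats empty vector, call the region dispensable in this assay and give the percentage, with the empty-vector value beside it. If the protein is absent, move the boundary and repeat. If it is present but inactive, try a second endpoint and a folding or partner-binding test. An apparently folded remainder that fails both endpoints supports a requirement.

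With only your three planned constructs, write that these truncations abolish complementation, and leave the requirement open.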